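Bacterial geneticists naturally assume that a gene they cannot delete is indispensable. However, even a tidy deletion may reduce expression of essential neighbours, possibly by destabilising the transcript they share. The target then looks vital when it isn't.

Similarly, a mutation that separates the gene regulator YAP from its partner TEAD also weakens association with SRF, so TEAD is credited with another protein's work. Each conclusion overlooks a second casualty of one change.

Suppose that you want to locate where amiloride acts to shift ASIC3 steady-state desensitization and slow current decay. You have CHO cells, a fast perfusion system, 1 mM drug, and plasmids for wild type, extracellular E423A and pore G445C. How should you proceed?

Mapping by mutation invites that oversight, because binding and response depend on common structures. E423A targets binding, but normal gating, like the neighbouring genes or SRF, suffers too. Its lost drug shift would overstate the case for an extracellular site. Voltage offers independent evidence: the shift nearly vanishes at positive voltage as block weakens, whereas slowed decay persists.

1. Record wild type at −70 and +50 mV with matched solutions.
2. From pH 8, condition for 20 seconds with or without drug, then test at pH 6. Check longer conditioning.
3. Compare midpoint shift, block and decay separately across voltage.
4. Examine each mutant's drug-free gating before interpreting it. Expect G445C, coexpressed with wild type, to preserve the baseline and reduce the shift, supporting a pore contribution without proving the site.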